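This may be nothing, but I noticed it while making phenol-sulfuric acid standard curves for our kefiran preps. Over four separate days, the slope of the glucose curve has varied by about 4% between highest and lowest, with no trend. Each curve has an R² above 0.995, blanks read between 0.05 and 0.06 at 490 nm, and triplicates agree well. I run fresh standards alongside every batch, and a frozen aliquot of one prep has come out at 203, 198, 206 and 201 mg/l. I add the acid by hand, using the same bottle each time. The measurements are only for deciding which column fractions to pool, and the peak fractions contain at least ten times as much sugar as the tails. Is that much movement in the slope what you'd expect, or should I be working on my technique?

Yes, that's normal, and your technique sounds fine. A 4% spread between days is good for phenol-sulfuric acid, because colour development depends on the heat released as the acid goes in, which varies a little with hand addition.

Your fresh standards correct for that, as the frozen aliquot shows with a coefficient of variation under 2%. With a tenfold difference between peaks and tails, it won't affect which fractions you choose, so go ahead and pool them.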